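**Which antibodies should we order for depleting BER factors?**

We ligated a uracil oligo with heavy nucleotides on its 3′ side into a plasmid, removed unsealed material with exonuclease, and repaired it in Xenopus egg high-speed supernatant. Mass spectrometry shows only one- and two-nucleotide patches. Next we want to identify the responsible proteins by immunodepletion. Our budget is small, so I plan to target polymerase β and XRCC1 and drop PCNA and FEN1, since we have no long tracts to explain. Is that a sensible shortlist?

**Best answer**

Hold the order, because your substrate may be hiding the long tracts. Ligation in vitro leaves plasmids relaxed, which in egg extract largely suppresses patches beyond two nucleotides. With negative supercoiling, they can become the majority. The extract's own topoisomerases do not make the starting state irrelevant.

Split your preparation. Give half DNA gyrase and ATP for about three hours at 37°C, and mock-treat the remainder. Phenol-extract and precipitate both, then verify supercoiling on a chloroquine or intercalator-free gel. Repair them side by side to completion and compare the distributions.

Also try a less GC-rich downstream sequence, which can lengthen patches even on relaxed DNA. Label the 5′ flank in a separate construct, since egg extract often removes a nucleotide or two there that your labels cannot detect.

Evidence for the topology effect is limited and its mechanism is unproven, so let your own comparison decide the purchase. If long patches appear, keep PCNA and FEN1 as candidates and test each depletion with both DNA forms.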